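An electrophysiologist would naturally assume that using one grid for every condition makes brain-wave speeds comparable. Yet I read that coarse grids exaggerate speed most for finely structured waves, probably by averaging away local delays, and can reverse a ranking. Identical measurement is evidently no protection when groups differ in something else that raises the reading.

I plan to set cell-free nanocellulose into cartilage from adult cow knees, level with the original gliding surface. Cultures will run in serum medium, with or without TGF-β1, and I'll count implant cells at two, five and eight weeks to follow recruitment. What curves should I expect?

My counting rule is also uniform, but my tissues may drift apart in a way that inflates one count. For speed, I substitute colonization, and for fine structure, wear of the cartilage surface, which seems to release cells. TGF-β1 can slow that wear. So the control curve may climb faster, tempting me to say that the factor hinders recruitment.

Since other groups' results are mixed, I need to see for myself. I'll give every counted section a blind erosion grade, 0 for smooth through 3 for total surface loss, and plot both measures by treatment and week. If they rise together, I'll suspect release. I'll argue for recruitment only where extra cells come with equal or less erosion.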